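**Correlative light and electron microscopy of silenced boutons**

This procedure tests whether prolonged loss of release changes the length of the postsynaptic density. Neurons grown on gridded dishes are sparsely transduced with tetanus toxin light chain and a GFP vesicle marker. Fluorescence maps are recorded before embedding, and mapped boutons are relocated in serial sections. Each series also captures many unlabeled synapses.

1. Transduce sister dishes with marker-only virus, on the same day and equally sparsely. These supply toxin-free controls.
2. Relocate and compare only GFP-positive boutons contacting unlabeled cells in both sets, so selection is matched.
3. Do not substitute unlabeled synapses from the toxin sections. Expression too weak to see can still eliminate VAMP2, so silent boutons pass any fluorescence cutoff and dilute the difference. Docked vesicles do not prove release either.
4. Immunostain spare dishes for bassoon and intact VAMP2. Evidence on the frequency of hidden silencing is limited, so check it locally.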